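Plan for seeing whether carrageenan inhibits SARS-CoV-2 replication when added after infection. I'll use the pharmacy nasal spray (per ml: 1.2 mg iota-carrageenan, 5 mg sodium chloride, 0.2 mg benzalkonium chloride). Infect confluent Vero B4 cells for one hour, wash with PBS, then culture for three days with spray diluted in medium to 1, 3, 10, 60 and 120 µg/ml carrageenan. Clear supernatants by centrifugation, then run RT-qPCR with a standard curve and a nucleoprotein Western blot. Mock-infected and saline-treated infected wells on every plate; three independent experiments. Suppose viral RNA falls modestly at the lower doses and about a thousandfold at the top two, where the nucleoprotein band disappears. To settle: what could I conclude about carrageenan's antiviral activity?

Let's write down what else we dose when we dilute this spray. It carries one part benzalkonium chloride for every six parts carrageenan, so our top two wells get 10 and 20 µg/ml of a membrane-disrupting detergent for three days. The lower wells get roughly 0.2, 0.5 and 1.7 µg/ml.

Is that enough to matter? Prolonged exposure typically harms cultured cells at a few µg/ml, so we should expect severe damage at the top two doses. Dead cells make little virus, which would explain both the thousandfold RNA drop and the missing nucleoprotein band. The detergent may also damage viral envelopes. Our saline wells lack the preservative, and untreated mock wells cannot reveal its toxicity.

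Could the modest decreases be real? They could, since carrageenan can block attachment during later rounds of infection. But preservative effects remain possible there, and reduced spread would not demonstrate inhibition of replication inside cells.

So we cannot attribute these results to carrageenan, and the large drop most likely reflects cytotoxicity. We should repeat with pure iota-carrageenan or a preservative-free spray, alongside benzalkonium chloride alone at matching concentrations, and measure three-day viability in uninfected cells at every dose. Only inhibition by preservative-free carrageenan in healthy cells would support antiviral activity.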